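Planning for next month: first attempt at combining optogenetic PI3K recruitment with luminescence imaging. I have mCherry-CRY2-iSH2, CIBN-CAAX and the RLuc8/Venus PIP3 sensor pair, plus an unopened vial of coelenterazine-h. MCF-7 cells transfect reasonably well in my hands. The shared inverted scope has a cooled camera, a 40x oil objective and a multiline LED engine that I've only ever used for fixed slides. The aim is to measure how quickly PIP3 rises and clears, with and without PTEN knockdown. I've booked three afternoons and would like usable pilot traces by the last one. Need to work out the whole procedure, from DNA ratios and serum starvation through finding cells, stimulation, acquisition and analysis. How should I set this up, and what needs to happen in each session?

Use the first afternoon to establish detection, the second to get a light response, and the third to compare knockdown with control. Check now that the scope is light-tight and has emission filters near 480/40 and 535/30 nm, on a wheel or splitter. Also confirm that your CIBN-CAAX lacks GFP, which would contaminate BRET.

Give 10 to 20 nM PTEN or control siRNA 72 hours before imaging, and verify knockdown by blot. At 24 to 48 hours before, transfect each 35 mm glass-bottom dish, starting with 500 ng CRY2, 500 ng CIBN, 100 ng donor and 500 ng acceptor. Keep dishes in foil, starve for three to four hours, and image at 37°C in phenol red-free HEPES medium.

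Find cells using mCherry, because Venus excitation and white light activate CRY2. Rest them for ten minutes in darkness, then add 10 µM coelenterazine-h, freshly diluted from an ethanol stock. Stimulate with a narrow band near 490 nm, which still activates CRY2. A few seconds of light near 440 nm can dim RLuc8 for up to two minutes, raising the ratio as though PIP3 had risen.

- In session one, start with 4×4 binning and five to ten seconds per channel. Measure signal decay and donor-only bleed-through. If cells are too dim, pool the field or move to an EMCCD.
- In session two, record three minutes of baseline, pulse at 490 nm for 100 ms between exposures, and follow for 20 minutes. Include no-CIBN and unpulsed dishes, since RLuc8 itself might activate CRY2. Also pulse a sensor-only dish, whose ratio should stay flat. If nothing responds, check mCherry recruitment, lengthen the pulse toward two seconds and test the sensor with 100 nM insulin.
- In session three, alternate three control and three knockdown dishes using the weakest saturating pulse. In another pair, add 1 µM GDC-0941 at the peak. This isolates PIP3 clearance, which CRY2's roughly five-minute dissociation half-life otherwise masks.

Subtract background, divide Venus by donor for each cell, and extract rise and decay half-times, treating dishes as replicates. Compare raw baselines before normalizing, because MCF-7 cells carry activated PIK3CA and PTEN knockdown may leave the sensor little headroom.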